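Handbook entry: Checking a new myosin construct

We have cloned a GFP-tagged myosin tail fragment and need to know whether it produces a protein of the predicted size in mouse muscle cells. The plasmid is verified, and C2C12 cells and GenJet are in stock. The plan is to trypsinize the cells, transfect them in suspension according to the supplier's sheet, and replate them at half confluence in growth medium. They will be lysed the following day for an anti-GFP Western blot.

A hasty verdict would reject this plan over a problem it does not have. Suspension transfection with GenJet impairs later myotube formation, so cultures that must fuse are transfected as attached, nearly confluent myoblasts.

1. Confirm the endpoint. These cells are lysed as myoblasts after one day, so fusion is irrelevant.
2. Transfect in suspension as the supplier directs, because there is no differentiation to protect.
3. Replate in growth medium to allow attachment and expression.
4. Blot beside untransfected lysate, so that you can distinguish the construct from background bands.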